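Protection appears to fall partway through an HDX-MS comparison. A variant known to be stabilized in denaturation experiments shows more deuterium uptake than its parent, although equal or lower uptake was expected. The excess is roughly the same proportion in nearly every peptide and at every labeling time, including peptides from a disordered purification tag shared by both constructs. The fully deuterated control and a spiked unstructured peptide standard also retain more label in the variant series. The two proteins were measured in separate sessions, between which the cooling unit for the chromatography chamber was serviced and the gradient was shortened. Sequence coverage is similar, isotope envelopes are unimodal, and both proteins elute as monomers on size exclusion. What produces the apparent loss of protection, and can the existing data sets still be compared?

The variant session had less back exchange. A shorter gradient, and probably a colder chamber, let the peptides keep more label after quenching. The spiked standard and fully deuterated control establish this, because neither depends on the variant's stability.

You can compare the data after correction, provided labeling pH, temperature and deuterium fraction matched:

- Normalize each peptide to its own session's fully deuterated control. Fractional uptake is (m − m0)/(m100 − m0), where m, m0 and m100 are the sample, undeuterated and fully deuterated centroid masses.
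- Check that the tag and standard now agree between sessions, and use their remaining scatter alongside replicate error to judge significance.
- Where a peptide lacks a control, scaling by the standard is only approximate, since back exchange depends on sequence.
- Treat peptides spanning the mutation separately, because their intrinsic exchange rates differ.

The uniform excess should disappear. If the proteins then look identical, that does not contradict the denaturation results, because global stabilization may show only in the slowest amides, after hours or days of labeling.

If an offset remains, or your conclusion rests on a few percent, rerun both proteins interleaved in one session, in triplicate, with the same buffers and fresh controls. Include an overnight time point to give the stabilization a chance to appear.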